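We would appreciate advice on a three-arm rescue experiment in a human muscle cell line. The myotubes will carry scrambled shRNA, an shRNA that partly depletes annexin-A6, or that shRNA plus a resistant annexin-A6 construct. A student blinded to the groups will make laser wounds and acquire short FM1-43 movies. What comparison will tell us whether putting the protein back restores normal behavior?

A rescue is hard to see if the defect itself is undercounted. Partial depletion leaves roughly half the dye curves without a clear verdict, while around two thirds of wounded cells come off the glass within an hour, compared with around a tenth of controls. Those proportions belong to one line and one hairpin, and other labs' results are mixed, so first check your depleted and scrambled arms.

Have the student chart targets and uninjured neighbors on gridded coverslips in all three arms, then wound at one dose that most controls survive. Keep undetermined curves separate from low plateaus and large continuing rises. Sixty minutes after each wound, revisit the charted cells and count every absence as an outcome. Compare lost over wounded between arms across independent experiments.

Better retention might reflect better adhesion, so also stain for viability and ask whether unrepaired curves predict disappearance. Should uninjured cells lift or dead cells cling, don't use retention. Otherwise, with ambiguous curves, judge rescue by whether loss, viability and the three dye categories move back toward the scrambled values.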